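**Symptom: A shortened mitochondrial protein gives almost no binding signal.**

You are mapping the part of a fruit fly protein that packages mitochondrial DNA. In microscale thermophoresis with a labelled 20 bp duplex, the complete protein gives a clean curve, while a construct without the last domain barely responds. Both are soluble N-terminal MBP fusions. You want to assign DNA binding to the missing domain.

Declaring that domain essential could blame it for a defect that MBP helped cause. MBP may obstruct another contact surface, which the complete protein can do without but the shortened one depends on.

Remove MBP from both proteins and repurify, or remake both with C-terminal MBP. Titrate the old and new pairs against 20, 40 and 60 bp DNA, because a short probe can miss contacts and even reverse the ranking. Give untagged measurements priority. The domain is required only if binding disappears whatever the tagging and length. If binding just weakens, report that it contributes.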